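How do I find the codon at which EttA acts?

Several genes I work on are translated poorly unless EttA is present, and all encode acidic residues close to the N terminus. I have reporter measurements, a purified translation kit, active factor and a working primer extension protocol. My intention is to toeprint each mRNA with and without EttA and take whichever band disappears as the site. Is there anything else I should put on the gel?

The most useful addition is EttA-EQ2, because there may be no band to disappear. Toeprinting sees only ribosomes that remain on the message. Acidic nascent peptides can destabilise them, probably making them fall off, so matching lanes cannot exclude a site.

EttA-EQ2 has glutamines in place of both catalytic Walker B glutamates. It binds ribosomes whose E site is empty and cannot hydrolyse ATP to depart. Some get stuck at the start codon, but enough can elongate to be captured at the motif.

1. Purify the mutant, keeping its expression repressed until induction because it stops bacterial growth.
2. Pair each native template with one whose candidate acidic residues are changed to asparagine or glutamine. Concentrate on the first 20 residues, as dependence fades by about 30.
3. Give both templates three treatments: buffer, active EttA and EttA-EQ2. Use 5 µM protein at first, and reduce the mutant if it yields nothing beyond an initiation band.
4. Mark initiation on both with retapamulin or thiostrepton, and run ribosome-free controls and sequencing ladders.
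5. Count back about 15–16 nucleotides from each toeprint, toward the start codon, to find the P site.

Since the mutant inhibits translation in its own right, trust an internal band only when it is missing from the neutralised template given the same treatment. If such a band appears with EttA-EQ2 but not buffer, you have probably caught an unstable complex. A fainter copy with active EttA is compatible with rescue. If it appears with buffer and active EttA clears it, you have a rescued stable stall, and that gene needs no trapping.

The evidence for this approach is qualitative and limited to EttA on a few templates. Verify each assignment with reporter point mutations, especially as the P site may be next to the causal residue. To claim drop-off itself, you need a separate assay, such as detection of released peptidyl-tRNA.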